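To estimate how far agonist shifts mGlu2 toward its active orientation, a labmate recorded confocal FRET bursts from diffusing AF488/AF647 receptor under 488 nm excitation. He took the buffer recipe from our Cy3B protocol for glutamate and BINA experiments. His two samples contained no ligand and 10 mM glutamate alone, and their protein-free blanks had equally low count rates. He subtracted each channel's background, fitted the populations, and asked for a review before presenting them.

A hasty verdict would wrongly send him back to reduce his ligand simply because he used a blue laser. That concern applies to BINA, whose background at 488 nm warrants going from 10 µM to 1 µM. Neither of his samples contains BINA, and his blanks show that the glutamate adds no appreciable signal. A ligand with a clean blank needs no reduction, and lowering it could sacrifice saturation. He should keep 10 mM glutamate and present the corrected populations as the response to agonist alone.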